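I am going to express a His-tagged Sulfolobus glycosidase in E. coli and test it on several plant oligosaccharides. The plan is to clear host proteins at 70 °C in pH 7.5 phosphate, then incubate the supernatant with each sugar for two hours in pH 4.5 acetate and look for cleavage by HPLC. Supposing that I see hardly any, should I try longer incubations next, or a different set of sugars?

Before either, notice that your cleanup selects for one kind of tolerance and your assay demands another. Remaining dissolved through heating at neutral pH does not establish that a preparation will remain dissolved in acid. Where it fails, the reason may be mild thermal damage or aggregation with residual host material, though this is unsettled.

Your glycosidase faces a drop of three pH units just as it meets the sugars. If it precipitates then, cleavage will read low, and you could discard perfectly good substrates.

An archaeal geranylgeranyl reductase can behave this way: heat-enriched material largely precipitates at pH 5.5, while affinity-purified material stays soluble. That is thin evidence from a different enzyme, so treat it as a suspicion. Hold some of your preparation at pH 4.5 for two hours, at the assay concentration and temperature. Spin it, compare pellet and supernatant by SDS-PAGE, and test a known substrate. If the enzyme is soluble and active, keep the heat step. If it is in the pellet, purify unheated lysate on cobalt or nickel resin, elute at pH 7.4, and acidify only in the reaction mix. Repeat the check on that material, which should show whether the change helps.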